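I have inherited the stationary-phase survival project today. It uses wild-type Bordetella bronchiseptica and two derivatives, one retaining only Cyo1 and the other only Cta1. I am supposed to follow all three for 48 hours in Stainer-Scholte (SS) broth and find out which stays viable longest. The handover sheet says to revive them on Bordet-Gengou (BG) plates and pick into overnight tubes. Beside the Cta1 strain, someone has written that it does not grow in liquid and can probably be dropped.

I should not drop it yet. Those tubes were started from BG, and this strain can fail by that route while growing much like wild type if it comes from SS agar. Repeating the sheet would probably just repeat the failure.

I will pour SS with our usual supplement and 1.5% agar. After reviving the Cta1 strain on BG for 72 hours at 37°C, with wild type started a day later, I will restreak all three strains once on the new plates. I will check daily and budget two to three days. Single colonies will seed three starters per strain, which I will dilute to an OD600 of 0.1. I need viable counts too, because turbidity hides the decline after about 30 hours.

The mechanism is unknown and the evidence is only qualitative, so I will also seed broth equally from each agar. If only the SS colonies take off, I will suspect culture history and sequence against the parent for suppressors. If neither does, a real defect in this broth becomes plausible.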